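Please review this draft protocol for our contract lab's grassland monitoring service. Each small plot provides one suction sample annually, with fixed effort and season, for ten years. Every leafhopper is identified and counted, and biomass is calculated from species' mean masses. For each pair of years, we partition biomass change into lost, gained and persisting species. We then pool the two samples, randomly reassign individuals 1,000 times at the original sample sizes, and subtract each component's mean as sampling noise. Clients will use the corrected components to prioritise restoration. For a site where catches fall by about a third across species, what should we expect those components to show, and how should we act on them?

Each corrected component measures how far the observed value departs from its average under reshuffling. Its meaning therefore depends on what the reshuffling preserves.

Suppose the first catch contains 300 leafhoppers and the second 200, with unchanged species proportions and an average individual mass of 2 mg. Biomass falls from 600 to 400 mg. Every reshuffle also puts 300 animals in the first year and 200 in the second, so the mean simulated change is likewise a loss of 200 mg. Subtracting it leaves zero. The same happens within the partition: the smaller simulated sample misses more rare species and holds fewer individuals of the persisting ones, just as the real sample does. All three corrected components will scatter around zero, as they would at a stable site.

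That correction would be reasonable if catch size merely reflected unequal effort. Here effort and season are fixed, so catch size carries the abundance information that clients need. Weather and sward structure can alter suction efficiency, and one annual sample is noisy, but those are reasons to judge trends over several years, and they do not justify removing every difference in catch. Misidentification or imperfect mean masses cannot account for the cancellation, and more permutations would only make it more exact. What survives the subtraction is mainly change in relative composition.

The corrected components should thus show almost nothing at a site that has lost a third of its catch, and using them would risk systematically passing over broadly declining sites. The protocol should not be issued with this correction. Report the uncorrected total and partition instead, where the decline will appear mostly among persisting species, and describe lost species as undetected rather than extinct. Prioritise restoration on declines in abundance and biomass that are sustained across years, without treating a single pair of samples as decisive.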